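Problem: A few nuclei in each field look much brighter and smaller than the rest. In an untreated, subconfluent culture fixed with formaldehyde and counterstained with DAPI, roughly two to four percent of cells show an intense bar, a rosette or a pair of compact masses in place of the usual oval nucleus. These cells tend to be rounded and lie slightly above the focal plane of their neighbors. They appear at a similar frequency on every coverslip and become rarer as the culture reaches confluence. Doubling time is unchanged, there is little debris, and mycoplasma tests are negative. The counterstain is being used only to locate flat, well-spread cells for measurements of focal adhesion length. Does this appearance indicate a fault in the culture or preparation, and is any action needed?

No, these are normal mitotic cells, and no corrective action is needed. The bars are metaphase plates seen from the side, the rosettes are prometaphase chromosomes or plates seen face on, and the paired masses are anaphase or telophase figures. Condensed chromatin looks brighter, and dividing cells round up above their neighbors. Two to four percent is a typical mitotic index, and the decline at confluence reflects slowing proliferation.

Continue with the measurements, excluding mitotic cells and newly divided pairs that are still spreading, since focal adhesions largely disassemble during division. Apply the same rule to every condition. Set the DAPI exposure on interphase nuclei, even if the mitotic figures saturate, and focus using the adhesion channel so that bright, raised cells do not mislead the autofocus.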